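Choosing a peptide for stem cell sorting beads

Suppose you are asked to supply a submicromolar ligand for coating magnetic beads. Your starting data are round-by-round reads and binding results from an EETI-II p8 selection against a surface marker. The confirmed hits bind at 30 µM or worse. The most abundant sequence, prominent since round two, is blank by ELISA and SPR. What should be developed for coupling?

1. Keep the abundant clone on the shortlist. In this type of library, a parent too weak to register in routine assays can improve a hundredfold. The evidence comes from a single target, so test it against your marker.
2. Pan it and plain scaffold phage once at equal input, with and without marker, and titer directly. Continue with it only if recovery is marker-dependent and above the scaffold's, since read counts alone don't demonstrate binding.
3. Carry the strongest confirmed hit through every later step too, because either parent might give the better ligand.
4. Scan all non-cysteine positions with NNK, sequencing before and after selection, to learn where changes help.
5. Build and pan separate p8 libraries that fully randomize each untouched loop, plus one that softly randomizes the original loops. This explores positions the first library never varied.
6. Shift about ten leaders to p3 for monovalent display. Rediversify and pan those whose ELISA signals exceed twice the BSA background.
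7. Run SPR on several folded synthetic descendants, as binding on phage doesn't always carry over. Couple the best one that meets your specification.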